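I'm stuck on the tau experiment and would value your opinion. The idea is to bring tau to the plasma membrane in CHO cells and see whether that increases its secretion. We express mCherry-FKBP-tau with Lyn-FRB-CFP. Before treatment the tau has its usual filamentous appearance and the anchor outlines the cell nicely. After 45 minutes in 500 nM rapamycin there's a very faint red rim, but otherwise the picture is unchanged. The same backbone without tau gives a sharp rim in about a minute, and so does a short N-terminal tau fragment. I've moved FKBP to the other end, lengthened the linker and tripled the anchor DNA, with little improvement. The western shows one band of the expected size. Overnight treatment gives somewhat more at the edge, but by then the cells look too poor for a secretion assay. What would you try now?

I'd free tau from the microtubules, which are most likely holding it back. The filamentous pattern shows that much of it is bound, and rapamycin can only capture molecules that diffuse to the membrane. Your N-terminal fragment lacks the binding repeats and recruits quickly, while changing the tag position, linker and anchor made little difference.

The quickest test is to give about 10 µM nocodazole for 30 to 60 minutes, confirm that the filaments have gone, and add rapamycin. Tau stabilizes microtubules, so if they persist, chill the cells on ice for 20 to 30 minutes and rewarm in nocodazole. A sharp rim within minutes would support the diagnosis.

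For the secretion experiment, I'd use tau that binds microtubules weakly, because nocodazole itself disrupts trafficking.

- My first choice would be full-length tau with the KXGS serines changed to glutamate (S262E, S293E, S324E and S356E in 2N4R numbering). Check that it looks diffuse, and compare it with its own vehicle control, since phosphomimetics may alter basal secretion.
- If that remains filamentous, delete the repeat region. This should free it more completely, but the repeats also contribute to membrane interactions, so a negative secretion result would mean less.
- If you need wild-type tau, use brief nocodazole treatment in both the rapamycin and vehicle groups. Alternatively, compare directly Lyn-tagged tau with a version whose tag cannot be lipidated, although you lose control of timing.

If tau is diffuse and still recruits poorly, lower its expression so that the anchor is in excess.

Once recruitment works, drop to about 100 nM rapamycin and collect in fresh medium for one to four hours, using an ELISA to express released tau as a fraction of the total. Include rapamycin-treated cells without the anchor to control for mTOR inhibition. Spin out debris and measure LDH in the same medium, because a few dying cells can release enough tau to look like secretion.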